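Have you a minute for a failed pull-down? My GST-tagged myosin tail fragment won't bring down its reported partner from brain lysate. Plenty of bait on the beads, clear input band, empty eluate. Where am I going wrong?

Most likely the interaction is weak and you are losing it in the washes, but first boil the beads in sample buffer, because glutathione elution can leave complexes behind. Blot that beside the input, unbound fraction and washes. Partner on the beads means elution failed, while partner persisting through the washes suggests rapid dissociation.

For the repeat, use about 20 µg of bait with 1 to 2 mg of fresh, concentrated lysate for two hours at 4°C, in 100 mM NaCl and 0.1 to 0.5% Triton with protease and phosphatase inhibitors. Avoid RIPA, wash three times quickly in the cold, and run GST alone alongside. Load most of the bound material against 1% input, as recovery is often small.

Next, the partner may need a particular state. Compare EGTA with about 0.1 mM free calcium, and if it is a Rab, load it with GTPγS and keep magnesium present.

Finally, abundant bait can still be inactive. Check that it runs at full length and matches the published boundaries and splice form, since tails may need an alternative exon or enough coiled coil to dimerise. Probing for another known partner tests this quickly.

If it stays blank, use lysate from cells overexpressing the partner, or co-express both in HEK293T and immunoprecipitate, which supplies modifications that bacteria cannot.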